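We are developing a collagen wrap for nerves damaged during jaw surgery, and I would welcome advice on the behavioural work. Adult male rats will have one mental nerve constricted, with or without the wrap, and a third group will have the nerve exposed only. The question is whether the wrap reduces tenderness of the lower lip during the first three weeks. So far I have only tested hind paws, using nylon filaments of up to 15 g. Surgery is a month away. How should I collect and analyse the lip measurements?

Most people would take their paw kit to the face and use the opposite lip as the control. However, rats investigate approaching filaments, and once you occupy them with food, thresholds average about 16–32 g, beyond your strongest filament.

1. Train for about 12 days, until each rat rears and eats sweet biscuit steadily from your fingers. Remove the food whenever it snatches, because snatching resembles withdrawal. Timid rats may need a cagemate nearby.
2. Obtain 1.6, 2, 4, 8, 15, 26, 33 and 40 g filaments.
3. With ethical approval, fast rats overnight, test in the home cage and feed afterwards. Keep fasting and rewards constant.
4. Starting at 8 g, press perpendicular to the skin, away from the midline, until the filament just bends. Count flinches and fast withdrawals. Slow turning or sniffing is negative. Repeat doubtful trials.
5. Go weaker after a positive and stronger after a negative, collecting six responses around threshold per side. Record complete nonresponse as a flagged 40 g.
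6. Calculate grams as 10^(X + 0.20k), where X is log10 of the last force and k comes from Dixon's table.
7. Collect three baselines and confirm they lie within range. Expect to lose about one rat in twenty for refusing food or always responding to the weakest filament. Skip the first day after surgery.
8. Compare each side with its own baseline and with shams before judging the wrap. The intact side's threshold can roughly double, making an unchanged operated lip seem tender.

Constriction may cause no mechanical hypersensitivity for your wrap to prevent. Consider also timing grooming for one minute after an ethyl chloride swab to the chin in fed, resting rats, testing more than weekly because cold sensitivity can be brief. This approach rests on one laboratory's experience, so pilot it, and check whether the wrap alters eating.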